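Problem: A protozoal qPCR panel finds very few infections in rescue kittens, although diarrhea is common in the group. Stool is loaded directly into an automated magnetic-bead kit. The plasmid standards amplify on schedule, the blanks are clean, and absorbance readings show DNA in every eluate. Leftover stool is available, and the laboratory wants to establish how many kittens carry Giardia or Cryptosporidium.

Most people first add more template, but that also adds more fecal inhibitors, which clean standards cannot reveal. Instead, add equal amounts of an unrelated control DNA to reactions containing extract or water. Subtract the mean water Ct on that run from each extract's Ct. Differences above 1 indicate inhibition, and those above 3 indicate strong inhibition.

If delays are widespread, remove lipids before lysis. DNA dissolves poorly in the wash and should mostly stay behind.

1. Working in a hood with chloroform-resistant tubes, combine 100 mg of homogenized stool with 1 mL of chloroform:methanol (2:1 by volume).
2. Mix vigorously for 30 seconds and vortex for 10 seconds.
3. Centrifuge at 2,000 rpm for 5 minutes, adjusting if separation is poor.
4. Send both liquid layers to halogenated waste, saving every solid, including the interface.
5. Dry for at least 10 minutes at 40°C until no solvent remains, then extract normally.

Support is limited and performance after freezing is unestablished. Using paired aliquots stored like your samples, confirm that delays shrink and known positives come up no later. Roughly half may stay strongly inhibited, so dilute or repurify those before reporting negatives.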